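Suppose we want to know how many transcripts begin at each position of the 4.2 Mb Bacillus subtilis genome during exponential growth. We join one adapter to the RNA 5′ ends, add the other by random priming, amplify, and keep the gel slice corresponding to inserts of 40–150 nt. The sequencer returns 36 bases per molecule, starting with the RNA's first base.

Most people would first align all 36 bases, reasoning that 40 exceeds 36. But a gel only enriches for a size range, and shorter molecules come along.

An insert of length L below 36 gives L genomic bases followed by 36 − L adapter bases. More than a few foreign bases defeat end-to-end alignment, and the loss can approach half the library. Yet the start coordinate lies in the intact prefix. It follows that we should locate the adapter, remove it, record L and align again. For reads still unplaced, we test exact prefixes of 35 bases, then 34, and so on, accepting the first hit.

How far can we go? Two strands offer 2G positions, each matching k bases with probability 1/4^k. With G = 4.2 million, 2G/4^k is 0.5 at 12 nt and 0.03 at 14 nt, so we stop around 14–16.

Sequencing errors also terminate matches, so only a following adapter establishes a short insert. Finally, because L can depend on the locus, we count stranded 5′ positions separately for full-length reads, each confirmed short length, and other prefixes.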